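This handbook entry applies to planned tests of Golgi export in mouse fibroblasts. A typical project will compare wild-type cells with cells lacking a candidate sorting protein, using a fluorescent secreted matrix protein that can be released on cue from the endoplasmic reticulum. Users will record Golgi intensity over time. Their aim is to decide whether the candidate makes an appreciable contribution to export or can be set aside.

A Golgi can empty at normal speed despite losing a sorting factor. In HeLa cells, AP-1 adaptor knockout scarcely delays GPI-anchored cargo, but clearly delays it when microtubules are absent. Fibroblasts and matrix proteins may differ, so test for a similarly concealed defect before setting a candidate aside.

1. Prepare both genotypes with and without 10 µM nocodazole, maintained from four hours before release. This removes microtubules and provides the decisive comparison.
2. Release cargo with 100 µg/mL cycloheximide in every dish, so that fresh synthesis cannot obscure the decline.
3. Image for two hours, outlining all stacks with a Golgi marker, because nocodazole scatters them.
4. Compare half-times from the peak, or fractions retained if nothing leaves. Measure arrival too, since late arrival mimics slow exit.
5. Confirm that treated wild-type cells still export, because otherwise that arm cannot reveal a defect.
6. Inspect intact cells for excess tubules, which intensity curves miss.
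7. If the defect grows in nocodazole or tubules are excessive, report both conditions and examine sorting. If it does not grow and carriers look normal, adopt the intact-cell result.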